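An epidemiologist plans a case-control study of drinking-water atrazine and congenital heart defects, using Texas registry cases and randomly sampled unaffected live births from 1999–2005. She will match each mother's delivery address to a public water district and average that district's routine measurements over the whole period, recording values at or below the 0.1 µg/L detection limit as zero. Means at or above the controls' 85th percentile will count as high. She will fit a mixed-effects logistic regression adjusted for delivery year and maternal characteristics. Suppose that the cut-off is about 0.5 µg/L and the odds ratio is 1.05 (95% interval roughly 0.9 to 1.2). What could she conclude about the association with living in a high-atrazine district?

What does our exposure variable respond to? It tracks the long-term atrazine level in the district where a mother lived at delivery, so let's ask what could blur that ranking.

Writing non-detects as zero lowers a district's mean by at most 0.1 µg/L, against a cut-off of 0.5. Only districts near the boundary could change sides, and the percentile cut-off shifts along with them. That is too little to hide a strong association.

Averaging over seven years also loses spring run-off peaks, while house moves and bottled water separate address from intake. These could considerably dilute an effect of dose during the few weeks when the heart forms. Our question, however, concerns living in a high-atrazine district, and the long-term mean measures that reasonably well.

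Finally, the registry responds to diagnosis as well as disease. To turn a true odds ratio of 1.5 into 1.05, recording would have to be about 30% lower across the high districts. Nothing given points to such a pattern, though we could check using severe defects, which are seldom missed.

With no association at all, we would expect an estimate near 1 and an interval spanning it, just as we have here. She can conclude that there is no evidence of an association between living in a high-atrazine district and heart defects overall, with the data compatible with roughly 10% lower to 20% higher odds. That argues against a large district-level association, while leaving open small effects, particular defect subtypes and high individual doses in early pregnancy.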